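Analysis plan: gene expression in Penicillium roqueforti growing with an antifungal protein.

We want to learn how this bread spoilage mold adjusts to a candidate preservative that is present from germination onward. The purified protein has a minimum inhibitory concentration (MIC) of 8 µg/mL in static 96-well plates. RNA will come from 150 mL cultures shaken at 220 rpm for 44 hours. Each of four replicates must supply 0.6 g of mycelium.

The dose will be set in flasks, because a customary choice such as MIC/10 may leave nothing to extract. Under strong shaking, a protein added at inoculation can stop growth near MIC/60 and remove roughly 95% of biomass near MIC/130, even with richer medium and more conidia. Those figures rest on one protein and one fungus, so they only guide our search.

We will pilot twofold dilutions from 0.5 to about 0.008 µg/mL (MIC/16 to about MIC/1,000), plus an untreated control. Vessel, volume, shaking, medium, inoculum and harvest time will match the main run. We will extend the series until it brackets partial growth, weigh the mycelium, and select a reproducibly inhibitory dose with usable yield. Flasks per replicate will equal 0.6 g divided by treated yield per flask, rounded up.

Before analyzing expression, we will check the treated-to-control biomass ratio against the pilot. If inhibition is severe, we will consider delayed development as a contributor. Briefly treating pregrown mycelium would also supply material, but would measure the acute response instead.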